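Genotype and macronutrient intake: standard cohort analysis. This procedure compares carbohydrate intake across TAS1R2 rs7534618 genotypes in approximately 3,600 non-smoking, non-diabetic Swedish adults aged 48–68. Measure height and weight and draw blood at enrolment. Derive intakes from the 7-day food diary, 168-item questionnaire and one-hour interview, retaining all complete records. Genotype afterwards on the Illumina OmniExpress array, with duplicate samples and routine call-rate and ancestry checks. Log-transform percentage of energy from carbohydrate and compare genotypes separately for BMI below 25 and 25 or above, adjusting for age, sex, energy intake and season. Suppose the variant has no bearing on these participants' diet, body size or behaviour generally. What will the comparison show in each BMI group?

Your comparison relies on dietary measurement errors being unrelated to genotype. Diaries and questionnaires work best in people with stable habits who report faithfully, and some of your participants will under-report or have changed their diet, particularly at higher BMI. To create an association, though, they would have to cluster in one genotype. You have stipulated no effect on body size or behaviour, and genotyping follows the interviews, so neither participants nor staff can be influenced by it. Keeping those records adds noise and may shift a whole BMI group's mean, but does so equally across genotypes.

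Splitting by BMI could induce an association if both genotype and diet influenced BMI. The same concern applies to adjusting for energy intake or excluding smokers and people with diabetes. Each requires a link from genotype to the selection variable, which your premise gives no reason to expect.

The method also assumes reasonably uniform ancestry, since allele frequencies and food traditions can vary together. That would need appreciable differences in both, which is unlikely in a Swedish cohort after ancestry checks.

You should see essentially the same adjusted carbohydrate percentage across genotypes in both BMI groups, with geometric mean ratios near 1, no allele-dose trend and no genotype-by-BMI interaction beyond chance. The lean and heavier groups may differ from each other in reported intake, but that will not separate the genotypes within either.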